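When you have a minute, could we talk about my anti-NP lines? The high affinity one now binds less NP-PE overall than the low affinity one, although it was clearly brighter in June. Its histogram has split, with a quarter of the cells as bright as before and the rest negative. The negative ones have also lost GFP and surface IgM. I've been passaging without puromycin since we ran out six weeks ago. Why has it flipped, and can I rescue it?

Your high affinity line has almost certainly been overgrown by cells that lost or silenced the construct once puromycin was withdrawn. Losing GFP and IgM together points to lost expression, while the unchanged bright quarter shows that the receptor still binds well. The negatives simply pull the average down, so rescue is very likely.

1. Freeze a few vials now as insurance. If you have stocks from June or earlier, thaw one, since that may be the easiest fix.

2. Restart puromycin at your original selection dose, often 0.5 to 2 µg/mL, with parental cells as a killing control. Expect roughly three quarters of the culture to die over two to four days, and keep the survivors reasonably dense.

3. Restain after a week for GFP, IgM and NP-PE. If negatives persist, or puromycin is still unavailable, sort the GFP-positive cells. Sorting on GFP avoids crosslinking the receptor with NP-PE.

4. Bank the recovered line, maintain selection, and return to a fresh vial every couple of months. If it drifts even under selection, isolate single-cell clones or remake it.

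Check the low affinity line too if it also went without puromycin. When you compare them again, gate on matched surface IgM, because multivalent NP-PE staining depends strongly on receptor density. Your recent flow data may also be salvageable by regating on GFP-positive cells.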